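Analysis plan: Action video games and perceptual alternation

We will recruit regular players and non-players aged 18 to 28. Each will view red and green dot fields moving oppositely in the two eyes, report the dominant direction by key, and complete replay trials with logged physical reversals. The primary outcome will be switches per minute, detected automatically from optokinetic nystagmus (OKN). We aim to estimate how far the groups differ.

Agreement will be assessed before the group test. Correlation is insufficient, because at least one OKN detector correlates strongly with reference counts while overcounting slow alternators and undercounting fast ones.

Replay will span slow and fast rates in both groups. Reference switches will be transitions between different exclusive percepts, timed at the midpoint of any mixed interval. OKN rates will be plotted against reported and logged rates separately, showing the identity line and each group's slope and offset.

Events will be matched within a window chosen from our observed lags, allowing for chance matches. Hits, false detections, blinks and tracking loss will be tabulated by group. Raw rates will always be reported.

If points follow identity, the difference will be interpreted normally. Flattening confined to key reports will be noted as possible reporting noise. If players and non-players share one flattened line against each reference, the difference will be described as a probable underestimate. If errors differ or calibration is missing, it may be understated, overstated or spurious, and we will claim it only after confirmation by another measure.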